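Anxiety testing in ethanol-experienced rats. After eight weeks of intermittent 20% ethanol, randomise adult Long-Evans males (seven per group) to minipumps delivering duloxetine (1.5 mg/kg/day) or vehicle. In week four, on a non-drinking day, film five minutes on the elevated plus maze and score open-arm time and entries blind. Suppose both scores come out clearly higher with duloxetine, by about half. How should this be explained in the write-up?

Let's start with what we measured: treated rats entered the open arms more often and spent longer there. Could they simply be moving more? For that to explain the entries, overall activity would need to rise by roughly half, and even that wouldn't necessarily shift time towards the open arms. Duloxetine isn't a typical stimulant, and this is a low, steady dose, so we wouldn't expect that. We can check from the same films by counting closed-arm entries and expressing open entries as a percentage of the total.

Next, we should ask how the drug got us there. If ethanol access continued, a non-drinking day falls in early abstinence. Duloxetine might ease anxiety directly, or it might reduce drinking and leave less withdrawal to express. Voluntary intermittent drinking usually produces mild dependence at most, so we shouldn't assume withdrawal explains the whole difference, but we should report each group's intake and the hours since ethanol was removed. Either route would still be a real treatment effect. Without ethanol-naive rats, though, we can't tell whether ethanol raised anxiety in the first place.

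So we write it up as an anxiolytic-like effect: "Chronic duloxetine increased open-arm time and entries by about 50% relative to vehicle, consistent with reduced anxiety-like behaviour in ethanol-experienced male rats." We put the activity and intake figures alongside it. We can offer sustained serotonin and noradrenaline reuptake inhibition as the likely pharmacological basis, while leaving open any contribution from reduced drinking and making no claim to have reversed ethanol-induced anxiety.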